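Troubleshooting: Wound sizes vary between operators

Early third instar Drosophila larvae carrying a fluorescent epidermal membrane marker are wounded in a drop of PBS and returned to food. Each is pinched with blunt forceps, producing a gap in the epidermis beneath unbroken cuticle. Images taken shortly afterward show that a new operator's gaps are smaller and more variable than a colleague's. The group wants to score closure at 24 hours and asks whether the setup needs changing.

Keep the PBS and standardize the pinch. The medium becomes a concern when a needle pierces the body wall of a larva this age. The body is pressurized, so gut and fat body regularly escape through a puncture made in PBS, and such wounds are better made under mineral oil, followed by ten minutes in the oil on ice. Here the cuticle is unbroken. The organs have no opening to pass through, and oil has no established benefit. Differences in grip are the likelier cause of the uneven gaps.

1. Take larvae from one timed egg collection and choose animals of similar size, so that the forceps gather a comparable fold.
2. Rinse off the food and immobilize the larvae by your usual method, keeping the duration the same for both operators.
3. Place each larva in the usual PBS drop, dorsal side up.
4. Have both operators use the same blunt forceps on the same abdominal segment. Agree on how much body wall to grasp, how firmly and for how long.
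5. Inspect each animal and exclude any that has been accidentally torn, since it has a different kind of injury.
6. Image a subset promptly and measure the starting gap area, using the same magnification and outlining rule throughout.
7. Return the remaining larvae to fresh food at a common temperature, alongside unpinched controls that were otherwise handled identically.
8. Score closure at 24 hours with the operator and genotype concealed.

Resume the main experiment once the two operators produce similar starting areas. If a difference persists, let one person do all the wounding, or have each wound equal shares of every group, so that a smaller initial gap is not mistaken for faster healing.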